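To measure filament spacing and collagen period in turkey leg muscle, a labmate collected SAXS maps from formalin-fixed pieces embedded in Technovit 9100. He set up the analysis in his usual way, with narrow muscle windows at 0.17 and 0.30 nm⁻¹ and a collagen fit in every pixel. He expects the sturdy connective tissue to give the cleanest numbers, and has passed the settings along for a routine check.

The expectation may well be backwards. Collagen reflections can be lost altogether in Technovit 9100, whereas the muscle pair persists at about 1.4-fold higher q, outside his windows. Sturdiness is no guide to survival, and nor is the response to ethanol alone. He should restart near 0.25 and 0.43 nm⁻¹, allow broad peaks and refine on summed equatorial data. Collagen fitting should stay off unless meridional sums show peaks at 2πn/D for D near 64–67 nm. Support comes from little beyond a few bovine samples, so he should verify with unembedded turkey tissue.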